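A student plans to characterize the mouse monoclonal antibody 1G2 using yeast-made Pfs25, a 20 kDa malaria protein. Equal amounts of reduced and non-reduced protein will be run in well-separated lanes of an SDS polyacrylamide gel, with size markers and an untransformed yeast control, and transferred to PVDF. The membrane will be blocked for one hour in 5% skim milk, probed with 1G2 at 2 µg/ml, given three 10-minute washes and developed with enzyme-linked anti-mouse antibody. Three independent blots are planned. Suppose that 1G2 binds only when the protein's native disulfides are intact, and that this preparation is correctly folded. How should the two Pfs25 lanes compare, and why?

I'll follow the protein from tube to signal. Without reductant, SDS loosens Pfs25, but its many disulfides hold the small EGF-like domains together, so the epitope should survive or recover on the membrane. With reductant, those links open. Reductant could diffuse sideways in the gel and damage the non-reduced sample, but the separated lanes take care of that.

Next comes transfer, where I wonder whether the reduced protein could stay in the gel or pass through the PVDF, mimicking a lost epitope. To erase a strong band, that loss would have to be nearly complete and confined to one form. A 20 kDa chain leaves a gel readily, and unfolded protein binds PVDF well, so I'd expect only modest differences. A total-protein stain of the membrane would confirm its presence.

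During blocking and washing, the bound protein should stay put, but its free cysteines could reoxidize. Recovering the native pairings among 22 cysteines while stuck to a surface should be inefficient, giving a faint trace at most. Finally, the secondary antibody and enzyme report retained 1G2 equally in both lanes.

I therefore expect a clear band near 20 kDa in the non-reduced lane and little or nothing in the reduced lane, with the untransformed control blank. Both Pfs25 lanes contain the protein, and a stain may show the reduced form running a little more slowly because it is less compact. Only the non-reduced form retains the disulfide-dependent shape that 1G2 recognizes.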